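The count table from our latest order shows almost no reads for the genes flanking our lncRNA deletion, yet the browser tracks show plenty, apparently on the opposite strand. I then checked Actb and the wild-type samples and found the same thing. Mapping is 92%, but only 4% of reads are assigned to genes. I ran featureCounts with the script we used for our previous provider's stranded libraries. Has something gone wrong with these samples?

Your samples are very likely fine. This looks like the wrong strand setting in featureCounts. Most stranded kits use dUTP, which puts read 1 antisense to the transcript, and your old script probably expects the opposite. Seeing it at Actb and in wild types rules out the deletion as the cause.

1. Run one BAM three times, with -s 0, -s 1 and -s 2. I expect -s 2 to win, with roughly 60 to 80% assigned for poly(A) libraries, or less for ribosomal depletion. If your script already uses -s 2, the new libraries are probably forward stranded and need -s 1.
2. Confirm the orientation with RSeQC's infer_experiment.py or the provider's kit details, then recount every sample. Avoid settling for -s 0, which cannot separate a lncRNA from overlapping antisense genes.
3. If all three settings give low assignment, read the .summary file. A large NoFeatures count would send me to check that the GTF matches the genome build and chromosome names.

For paired reads, recent versions need both -p and --countReadPairs to count fragments. Check the strand labels on your browser tracks too, before interpreting any antisense transcription around the deletion. If you combine these data with the previous order, count each with its own strand setting and include provider as a batch term.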